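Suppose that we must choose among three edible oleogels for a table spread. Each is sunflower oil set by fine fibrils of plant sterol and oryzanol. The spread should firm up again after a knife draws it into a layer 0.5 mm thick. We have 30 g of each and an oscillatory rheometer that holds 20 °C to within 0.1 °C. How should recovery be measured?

Temperature drift is the familiar concern with fats, but this instrument controls it well enough. The harder matter is that a recovery test requires us to choose the damage from which the sample recovers.

It is tempting to apply just enough strain to produce flow. Yet a network can probably flow with much of its structure intact, and those pieces readily join up again. Harsher treatment may break the strands themselves, which are harder to rebuild.

Here the strands are sterol fibrils, and a knife travelling just 5 mm over that layer imposes about 1000% strain. A test at 100% could therefore select a spread that stays runny on the bread. For these oleogels this is only a suspicion, drawn from limited evidence on other fibrillar gels, and testing at both severities will settle it.

A fibrillar gel can heal almost fully after 100% strain and barely at all after several hundred percent, so G″ exceeding G′ is no proof of destruction. Begin with amplitude sweeps at 1 Hz and choose a probe strain that is linear for all three gels. Record a stable baseline on fresh samples, then break some at 100% and others at 700%, for three cycles of 10 minutes' strain and 50 minutes' rest. Divide each recovered G′ by the original baseline, and confirm poor values with roughened plates. Report both recoveries, giving more weight to the severe one, and go higher if all three withstand 700%.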